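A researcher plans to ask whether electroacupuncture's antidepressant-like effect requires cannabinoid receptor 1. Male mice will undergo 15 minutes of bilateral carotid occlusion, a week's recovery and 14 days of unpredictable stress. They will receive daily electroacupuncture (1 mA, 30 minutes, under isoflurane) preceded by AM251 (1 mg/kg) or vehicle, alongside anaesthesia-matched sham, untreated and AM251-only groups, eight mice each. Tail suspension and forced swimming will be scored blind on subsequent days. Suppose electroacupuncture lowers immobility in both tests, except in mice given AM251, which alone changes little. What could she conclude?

Let's draw the comparisons first. Electroacupuncture lowers immobility with vehicle, but fails to do so with AM251. The AM251-only group tells us that the drug isn't simply adding immobility and cancelling an unrelated benefit, and matched anaesthesia takes care of repeated isoflurane. What carries the argument is that the electroacupuncture effect is smaller with the antagonist than without it, so we test that interaction directly.

Now, both tests measure movement, so could we be looking at motor recovery or sedation? Weakness would have to be marked enough to limit struggling and swimming, and electroacupuncture would have to reverse it. We are testing about three weeks after a brief global ischaemia, when surviving mice generally move competently, and testing on subsequent days leaves little room for anaesthetic hangover. Sedation by AM251 should also show in the drug-only group, unless immobility is already at its ceiling. A lasting stimulant effect of electroacupuncture is possible, but we have no particular reason to expect one. An open-field check would be useful support, though a purely motor explanation is the less likely reading.

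We should also ask whether AM251 is acting through the intended receptor. It has other targets, including GPR55, but it is a potent CB1 blocker, and 1 mg/kg is a modest, conventional dose at which CB1 is much the likeliest explanation. Its inverse agonism would worry us more if it shifted behaviour by itself.

So she could reasonably conclude that electroacupuncture's antidepressant-like effect, measured as reduced immobility, depends on CB1 signalling in these male mice after ischaemia and stress. That is pharmacological evidence for a requirement during treatment. Because the antagonist is systemic, it doesn't tell us where the relevant receptors are, or whether electroacupuncture raises endocannabinoid release or simply needs that signalling intact.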